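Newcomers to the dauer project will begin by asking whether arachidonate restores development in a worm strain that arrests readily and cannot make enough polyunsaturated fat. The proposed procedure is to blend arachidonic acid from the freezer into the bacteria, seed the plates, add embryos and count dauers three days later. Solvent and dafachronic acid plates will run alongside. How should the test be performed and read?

The freezer reagent is the free acid. At 50 µM in the food, that form fails to rescue daf-7;fat-3 C. elegans detectably, whereas methyl arachidonate decreases arrest. Expect a similar gap in a comparable strain, and check as follows.

1. Make the ester your main treatment, keeping equally replicated free acid and solvent plates to reveal any difference between forms.
2. Add 0.5 µL of 100 mM ethanol stock per mL of agar to the bacteria just before seeding, which gives 50 µM. Match the ethanol throughout.
3. Use 13 µM cholesterol, since a large excess can itself relieve arrest.
4. Run 90 nM Δ7-dafachronic acid to check that rescue is possible. This does not verify arachidonate delivery.
5. Score 80–100 animals per plate after 72 hours at 20°C, keeping the timing equal so that counts are comparable.
6. Let the outcome choose the reagent. If the free acid rescues, keep it. If only the ester does, adopt the ester. If neither does, titrate the ester and measure arachidonate or its products in washed worms before rejecting the lipid.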